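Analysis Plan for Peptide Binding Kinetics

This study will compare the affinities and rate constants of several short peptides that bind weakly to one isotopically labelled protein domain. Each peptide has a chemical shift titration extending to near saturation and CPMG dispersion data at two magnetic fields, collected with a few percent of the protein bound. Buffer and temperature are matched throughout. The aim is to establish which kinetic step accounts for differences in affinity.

The customary two-state analysis floats the bound fraction, pB, and assumes equal R2 in both states, which fails if the complex itself undergoes enough conformational exchange. The added bound-state relaxation drives the fitted pB down and Kd up, possibly by an order of magnitude, without spoiling the curves or |Δω|. Because evidence for that magnitude is limited to one domain, we will assess each peptide individually.

1. We will flag interface peaks that are still weak near saturation or require very large bound R2 in lineshape fits, after accounting for residual free-bound exchange. Recovery at higher temperature will count as support for an exchange origin.

2. Each Kd will come from the titration, through fast-exchanging resonances or complete lineshapes.

3. As the central constraint, pB will be fixed at [S − √(S² − 4PL)]/(2P). Here P is total binding-site concentration, L is total peptide concentration, and S = P + L + Kd.

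4. A two-field Bloch-McConnell fit will estimate distinct free and bound R2 values by residue and field, a single kex per peptide, and one |Δω| in ppm per residue.

5. Rates will follow from koff = (1 − pB)kex and kon = koff/Kd, with fits repeated across the uncertainties in Kd and concentrations.

6. The customary fit will be run alongside, and its Kd, (1 − pB)(L/pB − P), compared with the titration value. Equal R2 will be accepted where these agree and bound peaks are sharp.

7. The constrained model must fit at least equally well, retain agreement with titration shifts, and locate elevated bound R2 at flagged residues. Only a small χ² improvement is expected, and the imposed Kd will not count as validation.

We will present koff under both models and draw only those comparisons that hold under both. Bound R2 will be reported as an effective parameter that may include concentration error. Resolving further bound states would require additional measurements and a model with three or more states.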